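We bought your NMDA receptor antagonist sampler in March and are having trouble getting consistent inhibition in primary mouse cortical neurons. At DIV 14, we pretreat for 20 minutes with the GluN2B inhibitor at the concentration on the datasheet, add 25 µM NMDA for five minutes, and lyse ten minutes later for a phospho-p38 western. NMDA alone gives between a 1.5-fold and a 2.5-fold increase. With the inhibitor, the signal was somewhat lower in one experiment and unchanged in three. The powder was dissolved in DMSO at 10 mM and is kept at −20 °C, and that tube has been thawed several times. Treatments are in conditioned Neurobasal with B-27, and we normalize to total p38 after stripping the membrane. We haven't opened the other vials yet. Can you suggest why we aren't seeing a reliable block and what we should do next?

The most likely reason is that a GluN2B inhibitor blocks only part of your response. By DIV 14, cortical neurons also express GluN2A, including in triheteromeric receptors that are only partly inhibited by compounds such as ifenprodil and Ro 25-6981. These compounds also work less well at low agonist concentrations. With a signal of just 1.5-fold to 2.5-fold, a partial block is easily lost in blot variation.

The quickest test is one plate with duplicate wells of vehicle, NMDA alone, and NMDA with your current stock, fresh inhibitor, 100 µM D-APV or 10 µM MK-801. Check your unopened vials for the last two. Typical concentrations are 1 µM for Ro 25-6981 and 3 to 10 µM for ifenprodil. Keep the 20 minute pretreatment, leave antagonists present until lysis, match DMSO at 0.1% or less, and include an inhibitor-only control.

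If D-APV and MK-801 block but neither GluN2B stock does, the remaining receptors are probably sufficient to activate p38. If only fresh inhibitor works, your stock has deteriorated or precipitated. This is less likely, but DMSO absorbs water with repeated opening, so make single-use aliquots. If nothing blocks, suspect handling, since medium changes and cooling can activate p38. Add NMDA as a small, prewarmed volume and treat control wells identically.

To widen the assay window, compare lysis at 2, 5, 10 and 15 minutes after adding NMDA, because p38 phosphorylation can be transient and you may be past the peak. Try 50 µM if the response stays small, and lyse quickly with fresh phosphatase inhibitors. Stripping can remove protein unevenly, so measure total p38 by two-color fluorescence or on a parallel gel.

If the result is still unclear, NMDA-evoked calcium imaging at DIV 7 to 9, when GluN2B dominates, tests the compound more directly. Should fresh inhibitor fail there while D-APV works, please send us the lot number and your data so we can investigate the vial.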